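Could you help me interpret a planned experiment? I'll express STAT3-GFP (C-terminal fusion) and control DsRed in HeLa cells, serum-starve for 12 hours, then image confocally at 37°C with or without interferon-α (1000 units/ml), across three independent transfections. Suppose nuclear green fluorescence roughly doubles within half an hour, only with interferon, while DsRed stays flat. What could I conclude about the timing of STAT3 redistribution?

Let's start with what we are comparing. The same fusion is present with and without interferon, so starvation, temperature and illumination are shared. DsRed would not reproduce GFP's bleaching, but the untreated green signal covers that, and bleaching would not double fluorescence. A change in focus or nuclear shape large enough to do so should also move the red signal.

Could the tag be misleading us? Its effect need not cancel, because it could alter a step that only operates after stimulation. The C-terminus is near both Tyr705 and the transactivation domain. However, a serious phosphorylation defect should blunt accumulation, whereas we see a clear, interferon-dependent rise on the usual timescale for STAT activation. C-terminal GFP fusions generally retain this response. Impaired transcription would matter for target genes or later feedback, but would have little effect on initial entry. Tagging or overexpression might shift the kinetics modestly, which is unlikely to overturn a half-hour description.

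We can therefore conclude that interferon-α drives net nuclear accumulation of STAT3-GFP within 30 minutes, roughly doubling its nuclear level, and that this is a reasonable guide to STAT3's timing. We would read onset and half-rise time from the individual cell traces.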